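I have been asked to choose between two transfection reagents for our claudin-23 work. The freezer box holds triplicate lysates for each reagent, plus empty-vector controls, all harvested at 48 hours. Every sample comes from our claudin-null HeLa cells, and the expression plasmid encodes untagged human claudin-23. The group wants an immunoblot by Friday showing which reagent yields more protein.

I will quantify the band at about 32 kDa, checking that it is missing from the empty-vector lanes. Position would be uncertain if I were detecting native claudin-23 in colonic epithelium, where it can run near 130 kDa, probably as an SDS-stable oligomer, and needs identifying by knockdown. My lysates all come from transfected cells without other claudins, where the monomer is the expected form. An ordinary blot will do. I will load equal protein, keep exposures unsaturated, normalize to total protein and compare the two reagents.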